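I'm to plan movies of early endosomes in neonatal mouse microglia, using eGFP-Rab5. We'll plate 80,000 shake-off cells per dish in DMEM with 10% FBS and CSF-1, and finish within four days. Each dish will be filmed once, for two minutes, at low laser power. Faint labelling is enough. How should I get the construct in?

Photodamage is the obvious worry, but one brief, gentle movie per dish makes it minor.

What I should question is my urge to dismiss a delivery route on the cell type's name alone. Labels such as "hard to transduce" lump together different vehicles and growth conditions, and any one combination may behave otherwise. If I assume that AAV needs a special capsid and five to seven days here, I may overestimate the wait threefold and discard a simple option.

In cultures like ours, ordinary single-stranded AAV-DJ with CBh can give faint, uniform reporter expression in two days, with no detectable inflammatory marker induction. That is one laboratory's unexplained finding, and others have mixed results, so I need to see it with Rab5.

I'll try 5 × 10^4 genomes per cell, or 4 µL per dish at 10^12 genomes/mL, alongside a third and triple that dose. Two days later I'll count green cells and choose the lowest dose that shows distinct endosomes. Before committing, I'll compare Nos2, Ptgs2 and Il1b with untreated cells, using LPS as the positive control.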